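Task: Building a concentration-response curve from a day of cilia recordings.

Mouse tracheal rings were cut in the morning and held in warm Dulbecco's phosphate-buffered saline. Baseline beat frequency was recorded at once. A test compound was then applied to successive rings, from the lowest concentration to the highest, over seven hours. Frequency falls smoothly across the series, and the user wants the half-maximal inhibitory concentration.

Likely cause: Concentration is confounded with time. Untreated cilia slow in this glucose-free bath, so a curve fitted against the morning baseline can give an inactive compound an apparent potency.

Remedy: Repeat with 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Use it for dissection, storage and imaging, and hold the rings at 37–37.5 °C. Potassium preserves early function, and glucose prevents the later decline. Beating lasts twelve hours without added calcium, magnesium or buffer, although calcium-dependent or pH-sensitive assays still need calcium or buffering.

Analysis: The new baseline will rise, by roughly a third over the day, and serum-supplemented medium drifts upward too. Randomize the order of concentrations and calculate each response as treated frequency divided by the frequency of a vehicle-only ring from the same mouse at the same time. Fit those ratios.

Verification: Count beating cells and track beads, because a few survivors can give a normal frequency. Support for this recipe is limited, so check flow, viability and pH in a full-length pilot beside L-15 with 10% fetal bovine serum.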